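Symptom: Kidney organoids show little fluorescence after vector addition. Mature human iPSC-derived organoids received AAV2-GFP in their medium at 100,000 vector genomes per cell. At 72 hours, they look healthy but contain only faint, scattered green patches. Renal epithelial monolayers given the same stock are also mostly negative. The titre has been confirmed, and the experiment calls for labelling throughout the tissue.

Remedy: Try AAV6 before raising the dose, waiting longer or growing smaller organoids. AAV2 and AAV9 can miss most cultured renal cells, whereas AAV6 can label nearly a whole monolayer and light up most of an organoid. The negative monolayers show that penetration alone is not responsible. Run AAV6 beside AAV2 with the same cassette and dose, plus a vector-free control. At 72 hours, count positive live cells by flow cytometry and inspect the cores in sections. Evidence for organoid coverage is limited to imaging, so rely on your own counts.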